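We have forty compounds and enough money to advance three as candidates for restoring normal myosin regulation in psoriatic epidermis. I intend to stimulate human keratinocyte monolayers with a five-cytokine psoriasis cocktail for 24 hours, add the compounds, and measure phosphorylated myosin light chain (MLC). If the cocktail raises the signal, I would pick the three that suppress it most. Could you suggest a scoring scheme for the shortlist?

The standard scheme ranks compounds by how well they reverse the monolayer response, but here that rewards the wrong direction. Psoriasis-like cytokines raise phospho-MLC in monolayers, even on soft gels, whereas they lower it in reconstructed human epidermis. The border staining is also weakened in psoriatic skin. You would be selecting compounds for suppressing a signal that is already low in the tissue.

Set the target in stratified cultures instead. Grow epidermis on inserts for 10 days after airlift, then compare untreated, cytokine-only and cytokine-plus-compound tissue at 24 hours, with matched vehicle. Section it, stain for mono- and diphosphorylated MLC, and measure background-subtracted intensity per field. For each form, calculate:

Recovery = (cytokine plus compound − cytokine only)/(untreated − cytokine only).

A value of one means a return to the untreated level. Score junctions and nuclear YAP separately, because they change in the same way in both models and cannot stand in for myosin.

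Advance the three compounds whose tissue recovery is closest to one, with diphosphorylated MLC back at the cell borders.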